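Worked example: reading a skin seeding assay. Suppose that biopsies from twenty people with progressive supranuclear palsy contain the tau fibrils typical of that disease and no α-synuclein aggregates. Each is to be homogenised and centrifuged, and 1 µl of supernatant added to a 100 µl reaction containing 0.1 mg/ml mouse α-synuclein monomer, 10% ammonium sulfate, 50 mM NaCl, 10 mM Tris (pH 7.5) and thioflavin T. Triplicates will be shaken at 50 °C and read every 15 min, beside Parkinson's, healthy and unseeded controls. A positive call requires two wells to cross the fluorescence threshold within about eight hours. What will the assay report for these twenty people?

Let's ask what these wells contain that the healthy control wells lack. The obvious difference is tau fibrils. Unseeded wells tell us about spontaneous nucleation and healthy skin tells us about the tissue matrix, but any effect of tau would not cancel against either.

Could tau cross-seed our monomer? The proteins can influence each other's aggregation, and heat and sulfate lower the nucleation barrier. But efficient seeding depends on a fibril end that templates the incoming sequence, and the tau fold offers α-synuclein a poor match. We would be relying on much less efficient surface nucleation, from the trace of tau in 1 µl of clarified skin extract. To change a call, that must rival genuine seeds in two wells within eight hours, which is unlikely.

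Could the tau itself light up thioflavin T? It binds the dye, but we have diluted a scarce material a hundredfold and supplied no tau monomer to amplify it. Any contribution should disappear into the baseline.

So we expect all or nearly all twenty to be reported negative, resembling the healthy controls, while the Parkinson's controls cross early. An occasional positive would most likely reflect the assay's ordinary background. These negatives correctly indicate no detectable α-synuclein seeds and say nothing about tau.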